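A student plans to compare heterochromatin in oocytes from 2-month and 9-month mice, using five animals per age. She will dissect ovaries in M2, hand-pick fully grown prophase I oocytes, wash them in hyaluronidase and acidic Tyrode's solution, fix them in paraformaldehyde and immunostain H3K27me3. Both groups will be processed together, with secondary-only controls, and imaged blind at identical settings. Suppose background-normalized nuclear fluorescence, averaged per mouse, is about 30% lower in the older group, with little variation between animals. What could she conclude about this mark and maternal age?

The mouse is the right unit of comparison, and a 30% difference with little variation among five animals per age is convincing. Processing the groups together and imaging blind at identical settings make staining batch and observer bias unlikely explanations, while the secondary-only controls check for nonspecific secondary signal.

Could isolation have created the difference? The washes would have to remove a nuclear histone modification, or change its detection, more at one age than the other. Hyaluronidase acts on the cumulus matrix and acidic Tyrode's solution dissolves the zona pellucida. Both are brief treatments aimed at material outside the cell, and both groups receive them, so they are an implausible source of a consistent 30% loss in the nucleus. Hand-picking fully grown prophase I oocytes at both ages makes the comparison more alike in size and stage. It simply defines the population to which the result applies.

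She could conclude that fully grown prophase I oocytes from 9-month mice have about 30% less nuclear H3K27me3 staining than those from 2-month mice, supporting a decline in this facultative heterochromatin mark with maternal age.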